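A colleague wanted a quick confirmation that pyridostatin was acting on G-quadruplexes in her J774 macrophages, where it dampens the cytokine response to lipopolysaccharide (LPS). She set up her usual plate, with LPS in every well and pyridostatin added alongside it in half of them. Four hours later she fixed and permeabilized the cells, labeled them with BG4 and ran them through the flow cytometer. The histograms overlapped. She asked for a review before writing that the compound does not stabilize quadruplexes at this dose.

That conclusion does not follow, because every well contained LPS. Stimulating macrophages before or during pyridostatin addition can cancel the BG4 increase, and co-treatment can do so while still blocking cytokine induction. The loss affects cytometry as well as microscopy. Even an antibody-independent pull-down can miss the increase, so another change of assay is no dependable remedy.

She should repeat the run with two extra groups, unstimulated cells given vehicle and unstimulated cells given pyridostatin, and let that pair answer her question. The dose and timing should stay as they were, provided the co-treated cells are viable. After gating on single cells, she should divide mean BG4 fluorescence with ligand alone by that with vehicle alone, in each of three independent runs. Values reliably greater than one indicate stabilization.

Keeping her original pair will show whether LPS removes the shift in J774 cells, which matters because little is known about how widely this happens. A shift in resting cells would not prove that quadruplexes persist under LPS or explain the weaker cytokine response.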